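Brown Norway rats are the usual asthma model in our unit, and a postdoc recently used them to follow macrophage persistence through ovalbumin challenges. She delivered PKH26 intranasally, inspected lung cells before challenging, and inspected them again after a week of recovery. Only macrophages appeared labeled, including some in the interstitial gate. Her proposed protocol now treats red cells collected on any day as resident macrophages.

The protocol covers days she never examined. In mice, allergen challenge can leave dendritic cells temporarily dye-positive while monocytes and granulocytes remain negative. Whether rats behave similarly needs testing. She should sample three or four labeled, ovalbumin-exposed rats a day after the first challenge and again near the last, including labeled saline and undyed ovalbumin controls. Using markers validated in rats, she should identify dendritic cells first, quantify their labeling, and exclude them from macrophage counts. The interstitial signal is compatible with successful dosing and needs its own measured baseline.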